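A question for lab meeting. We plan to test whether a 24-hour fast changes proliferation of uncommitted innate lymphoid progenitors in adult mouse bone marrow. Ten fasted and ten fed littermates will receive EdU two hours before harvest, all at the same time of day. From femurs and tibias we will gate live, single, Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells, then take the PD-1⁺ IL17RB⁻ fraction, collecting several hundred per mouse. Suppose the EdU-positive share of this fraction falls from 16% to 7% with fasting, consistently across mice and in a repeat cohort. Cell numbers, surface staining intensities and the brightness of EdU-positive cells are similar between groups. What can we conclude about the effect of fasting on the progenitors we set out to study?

A fall from 16% to 7% in a gated population can mean that the same kind of cell cycles less, or that the gate holds different cells after fasting. So I would start with what you have collected.

The broad Lin⁻ CD127⁺ CD135⁻ α4β7⁺ population contains many ILC2-lineage cells, whose abundance could shift the average without any change in earlier progenitors. However, you remove ST2⁺ cells, select PD-1⁺ cells and then exclude IL17RB⁺ cells, which also removes those turning toward ILC2 before acquiring ST2. That is a reasonable phenotypic definition of the uncommitted progenitors you wanted, although it cannot guarantee each cell's potential.

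Fasting can redistribute mature lymphocytes into marrow, and some T cells express both CD127 and PD-1. But the lineage gate should remove them, and dilution by unlabeled newcomers alone would require the fraction to more than double. Your numbers are steady. Similar staining intensities also argue against cells drifting across gate boundaries. A balanced exchange of cycling cells for resting ones remains conceivable, but nothing here points to it.

Fasted animals might also handle injected EdU differently. Poorer delivery should make the positive cells dimmer, however, and their brightness is preserved. Harvest time is matched, and although several hundred events give only a few dozen positives per mouse, counting noise would not produce a consistent difference across ten pairs and a repeat cohort. Nor do unchanged numbers contradict reduced cycling, since one day is short and pool size also depends on differentiation, exit and death.

I would conclude that a 24-hour fast reduces proliferation of these phenotypically defined uncommitted progenitors, roughly halving the share in S phase at the time sampled. I am fairly confident of that and would report it without another control experiment. Keep the wording tied to S phase, because a single pulse does not distinguish a longer G1 from entry into quiescence, or tell you whether mature ILC output later falls.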